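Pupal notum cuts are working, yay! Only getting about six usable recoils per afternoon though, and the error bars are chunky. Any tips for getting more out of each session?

Nice, six is a decent start! The biggest gain usually comes from preparing pupae in batches.

1. Collect white prepupae in timed groups, then mount 10 to 15 with their cases opened before your booking.
2. Keep the notum flat against the coverslip with a thin film of halocarbon oil, without squashing it.
3. Try three or four well separated cuts per pupa, checking that later cuts aren't systematically slower.
4. Match age within an hour, region and junction orientation, since all affect tension.
5. Record at least two frames per second and fit the early recoil across several frames.

Log why cuts fail and fix the commonest cause first. Average within each pupa for statistics, and remember that halving your standard error takes about four times as many animals.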